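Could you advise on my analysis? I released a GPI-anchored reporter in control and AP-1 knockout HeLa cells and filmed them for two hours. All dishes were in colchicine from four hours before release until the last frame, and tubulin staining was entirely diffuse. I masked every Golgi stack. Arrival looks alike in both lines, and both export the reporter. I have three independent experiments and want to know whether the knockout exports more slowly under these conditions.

Fit the curves as usual. Golgi decay can hide a sorting defect when microtubule-dependent tubules carry unsorted cargo away, but your cells spent the entire recording in colchicine with their microtubules depolymerized. That escape route was unavailable, so your question needs no additional treatment.

Fit each decline from its peak to F(t) = A·exp(−t/τ) + C. Calculate τ(knockout)/τ(control) for each experiment and report the mean with its uncertainty. A ratio reliably above one means slower export. State that the finding applies to the conditions you imaged.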